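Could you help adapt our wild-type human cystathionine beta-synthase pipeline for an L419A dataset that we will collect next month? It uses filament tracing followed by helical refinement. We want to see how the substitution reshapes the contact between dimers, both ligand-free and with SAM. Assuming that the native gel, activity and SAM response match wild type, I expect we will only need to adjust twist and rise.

First take a few cryo-EM micrographs of L419A and wild type, with and without SAM, using your collection conditions and equal concentrations in the same buffer. Nearby P422L can pass your checks yet yields only dimers and scattered tetramers without ligand. If loosened dimer contacts are responsible, L419A might do likewise, leaving your tracer nothing to follow.

Wherever only wild type shows filaments, try a single-particle branch: dimer-sized blobs, a box 1.5–2 times the dimer's longest axis, a larger tetramer pick and no helical symmetry. Leave twist and rise alone until you see L419A filaments.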